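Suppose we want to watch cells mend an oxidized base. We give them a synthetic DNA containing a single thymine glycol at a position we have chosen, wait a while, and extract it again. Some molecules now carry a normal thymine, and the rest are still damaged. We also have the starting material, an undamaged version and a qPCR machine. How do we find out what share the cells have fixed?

Your instinct is probably to put primers on either side and let the lesion stop the polymerase. Unfortunately, Taq gets through often enough that wholly unrepaired DNA looks several percent repaired.

So lay one primer over the damage. Its second-to-last base is an A facing the thymine glycol, and its last base pairs one nucleotide beyond. You might think that would carry the enzyme over the obstacle, yet it delays damaged templates by some five or six cycles. Perhaps the distorted end acts like a mismatch, although that is untested.

The enzyme must be non-proofreading Taq. With proofreading, only about a cycle of separation survives. And because this placement is not established across sequences, try endings from one base before the lesion to two beyond on your pure templates. Take the biggest separation that leaves undamaged DNA amplifying well.

Now subtract the Ct of a lesion-free amplicon on the same molecule from each test Ct. Subtract the undamaged control's corresponding difference, and you have ΔΔCt. Apparent repair is f = 2^(−ΔΔCt). If the damaged starting material reads b, your answer is (f − b)/(1 − b).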